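At 55 °C, enzymatic tagging of accessible DNA gives fixed nuclei a clearer promoter signal than at the usual 37 °C. Unfixed nuclei respond oppositely, possibly because they lack protective crosslinks, so the standard temperature favours them.

Low-calcium saline likewise favours normal flies over certain mutants. Both can boost transmitter release to offset receptor blockade at physiological calcium, but the mutants inexplicably fail when it is scarce. Each convention exaggerates a difference.

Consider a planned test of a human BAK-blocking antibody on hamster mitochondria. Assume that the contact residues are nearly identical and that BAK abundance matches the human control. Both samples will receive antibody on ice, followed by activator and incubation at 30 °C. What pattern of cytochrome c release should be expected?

One condition again serves unlike materials, to the likely detriment of the one it was never chosen for. Ice takes the place of 37 °C or low calcium, and hamster BAK that of the fixed nuclei or mutants. Human release should be blocked, while hamster release may persist and falsely suggest no cross-reactivity.

This is uncertain for hamster, but similar sequence is no guarantee. One antibody binds mouse BAK slowly despite a nearly identical epitope, possibly because a loop must be displaced.

Before judging, therefore, pre-incubate both species with 0.1 mg/mL antibody for 30 minutes at 30 °C as well as on ice, adding activator last. Include warmed controls without activator. If cold is the obstacle, warming should increase the native gel shift and reduce release.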